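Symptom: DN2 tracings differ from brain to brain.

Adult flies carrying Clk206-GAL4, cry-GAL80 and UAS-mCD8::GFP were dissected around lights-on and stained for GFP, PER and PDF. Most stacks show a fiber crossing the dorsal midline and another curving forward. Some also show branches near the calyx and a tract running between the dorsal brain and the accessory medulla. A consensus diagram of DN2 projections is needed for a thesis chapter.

Explanation: The tracings probably combine several cell types. Although s-LNvs and DN1as express CRY, both can stay labeled in this genotype. Expect them alongside DN2s. Evidence on how often this happens is thin, so score each brain.

What to do: List every Clk206 cell type, deleting one only after seeing that it lacks GFP. Identify somata by position and PER. CRY staining will not settle identity, as one DN2 can be weakly positive.

Next, mark the PDF-positive s-LNv fibers, which rise from the accessory medulla and end near the DN2 somata. Follow the DN1as from their anterior dorsal somata to the posterior lateral horn, around the calyx and down beside the s-LNv tract. Their descending fiber is often invisible even when the cells are labeled.

Treat the remaining midline and forward branches as provisional DN2 fibers, and leave tangles unassigned. Check endpoints with a narrower split-GAL4, using 20xUAS-6xGFP if it is faint, and inspect that line's somata too. Mixed labeling can suggest entry into the anterior optic tubercle, although DN2 fibers stop short.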